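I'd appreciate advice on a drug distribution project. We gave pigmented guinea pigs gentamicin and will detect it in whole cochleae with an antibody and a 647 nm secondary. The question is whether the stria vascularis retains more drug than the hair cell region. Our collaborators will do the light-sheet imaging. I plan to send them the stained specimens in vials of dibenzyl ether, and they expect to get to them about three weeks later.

A quick reading of those images could report strial drug retention that is really storage background. In mice, more than one to two weeks in dibenzyl ether produces strial fluorescence at 647 and especially 790 nm that can surpass genuine labelling, even with durable dyes.

Send them in ethyl cinnamate instead. Trim the cochleae and embed in 1% low-melt agarose, with the modiolus perpendicular to the optical path. Pass them through 20, 40, 60, 80 and 100% ethanol at hourly intervals, then fresh absolute ethanol overnight. Invert occasionally, but never rock them, as the organ of Corti may break. Transfer directly to ethyl cinnamate at least overnight, and keep them dark at room temperature. They should remain stable for several weeks.

First confirm that you can detect gentamicin through the remaining pigment. If you cannot, have your collaborators clear batches in dibenzyl ether and image each within a week.

None of these timings is established for guinea pigs, so include controls without primary antibody and watch for strial brightening during storage.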